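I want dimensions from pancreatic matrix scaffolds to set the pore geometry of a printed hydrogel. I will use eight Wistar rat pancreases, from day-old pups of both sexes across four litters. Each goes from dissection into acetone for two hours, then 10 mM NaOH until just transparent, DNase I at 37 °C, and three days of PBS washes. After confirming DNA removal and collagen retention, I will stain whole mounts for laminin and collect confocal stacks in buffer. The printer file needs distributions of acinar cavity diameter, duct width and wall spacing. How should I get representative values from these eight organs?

Sampling is the manageable part. Four litters and both sexes give reasonable coverage, provided I summarise by organ and don't treat thousands of cavities as independent. Imaging in buffer avoids drying and mounting shrinkage. The harder question is whether a cavity's size reflects the acinus that occupied it or what I did to the tissue.

Day-old pancreas has a delicate matrix with little fibrous support. Acetone dehydrates it, alkali can swell it and strip laminin, and once the cells are gone the walls may sag during three days of washing. A narrow duct could therefore be a collapsed one, and a large cavity could be several acini whose partitions no longer stain. Stopping at transparency also gives each organ a different alkali exposure. I think some distortion is likely, though I can't predict its net direction.

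My checks would miss this, because a collapsed scaffold can be free of DNA and retain all its collagen. Close agreement among eight organs wouldn't help either, since all could be distorted alike. I need the same boundaries measured with the cells still holding them in place. Aqueous fixation has its own small bias, but probably much less than this extraction.

Before the acetone step, I will cut a piece from each pancreas, rotating the region between animals, fix it in paraformaldehyde, and stain thick vibratome slices for laminin. I will image these and the adjoining scaffold in buffer at randomly placed, depth-matched fields, measuring all three dimensions in 3D and weighting organs equally. If the paired medians and spreads agree within the printer's tolerance, the scaffold distributions go into the file. If they don't, I will print from the intact tissue values.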